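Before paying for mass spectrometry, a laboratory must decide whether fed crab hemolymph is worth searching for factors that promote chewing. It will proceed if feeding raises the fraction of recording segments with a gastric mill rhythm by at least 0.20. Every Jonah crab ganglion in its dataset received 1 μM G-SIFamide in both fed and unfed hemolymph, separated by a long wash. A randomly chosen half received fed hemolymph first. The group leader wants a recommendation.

The decision depends on what each recording estimates. Let F and U be the mean rhythmic fractions of previously unexposed ganglia given peptide in fed and unfed hemolymph.

That first exposure desensitizes the gastric mill response for hours, although pyloric acceleration remains. Suppose, as a simplification, that either treatment leaves a proportion r of the response.

Fed-first ganglia then yield F followed by rU. Unfed-first ganglia yield U followed by rF. Averaging across orders gives

apparent difference = (F + rF)/2 − (U + rU)/2 = (F − U)(1 + r)/2.

Because r is small, about half the effect disappears. A difference comfortably above 0.20 could thus fail the funding rule.

First exposures contain no r, so use

estimated difference = mean first response in fed − mean first response in unfed.

Calculate one fraction per ganglion, identifying rhythms by inferior cardiac bursts of at least one second with pyloric interruptions and coordinated gastric firing, whether or not that firing strictly alternates.

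Compare this estimate and its confidence interval with 0.20. A feeding effect is not assured, so if the interval spans the threshold widely, record more ganglia, once each, before committing.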